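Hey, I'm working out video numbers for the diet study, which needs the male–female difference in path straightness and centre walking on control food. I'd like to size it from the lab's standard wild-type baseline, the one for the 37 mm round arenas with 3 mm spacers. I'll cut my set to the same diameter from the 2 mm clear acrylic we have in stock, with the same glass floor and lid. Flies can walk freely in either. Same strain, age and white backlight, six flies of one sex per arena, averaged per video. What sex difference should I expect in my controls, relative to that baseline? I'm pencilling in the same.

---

Strain, age, lighting, diameter and group size all match, so the question is whether the new spacer could affect males and females differently. A change that shifted both equally would cancel out of your comparison. Male chasing could influence both measures, but it is already in the baseline, assuming that also used single-sex groups. Averaging per video handles the dependence among flies.

Height is harder to dismiss. A fly stands roughly a millimetre tall, so going from 3 mm to 2 mm removes about half its headroom, and females, being larger, lose proportionally more. Free walking tells me they aren't pinned, but they may still brush the lid, or find it harder to climb the wall and turn over onto the ceiling. Those manoeuvres affect how long a fly stays at the edge and how crooked its track looks from above. So part of the baseline sex difference could reflect how each body size fits a 3 mm gap. At 2 mm, a real difference could be masked, or a new one could appear through size alone. If your diets change body size, that could also pass for a behavioural effect of diet.

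Clear walls might matter too if the standard spacers are opaque, though I can't tell that from your description, and it worries me less than the clearance.

I wouldn't pencil in the same difference. I'm fairly confident that height can affect these measures, but much less sure of the direction, so the gap could shrink, grow or even reverse. To use the baseline for your video numbers, get 3 mm sheet matching the standard spacers. If that isn't available, run a small control-food pilot of both sexes at 2 mm and size the study conservatively from its difference and between-video variance.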